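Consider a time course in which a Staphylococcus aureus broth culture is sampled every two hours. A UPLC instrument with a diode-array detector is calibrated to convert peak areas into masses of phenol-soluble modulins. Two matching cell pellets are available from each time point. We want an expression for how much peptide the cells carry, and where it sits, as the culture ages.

Most people would first lyse one pellet for a total, then subtract a wash of the other. Let S be surface peptide and I internal peptide. Washing gives W = aS, while cleared lysate gives L = b(S + I), where a and b are recoveries.

Thus L − W = bI + (b − a)S, which cannot determine I with unknown recoveries. Indeed, expect L below W when lysostaphin precedes CHAPS, perhaps through adsorption to released proteins or lipids.

Therefore, vortex intact cells in 2% CHAPS for 10 minutes, centrifuge, and report W as extractable surface peptide. Support is narrow, so check L/W yourself.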